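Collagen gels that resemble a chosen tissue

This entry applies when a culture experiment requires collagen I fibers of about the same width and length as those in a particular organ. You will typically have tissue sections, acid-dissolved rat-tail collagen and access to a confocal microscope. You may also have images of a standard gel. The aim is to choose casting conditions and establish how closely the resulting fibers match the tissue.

For long, thick bundles, crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO) and gel at 37 °C. The customary 4 °C gelation enlarges fibers less.

1. Measure fiber width and length in confocal images of Picrosirius red-stained tissue, because the target determines the recipe.
2. Select PEG size with FVO held at 100%. This is the decisive step. Use 8 kDa for perimysium-like bundles, over 1 µm wide and sometimes over 60 µm long. Use 35–300 kDa for intermediate fibers and 1000 kDa for short, kidney-like ones. Larger polymers may hinder assembly through viscosity. Omit PEG for the finest, marrow-like mesh.
3. Calculate final PEG in mg/mL as FVO × M / (2.52 × R³), with FVO as a fraction, M in g/mol and hydrodynamic radius R in nm. For 8 kDa and 2.5 nm, this gives about 200 mg/mL. Pilot neighboring doses, because small radius errors matter greatly.
4. Prepare PEG in PBS at twice that concentration to allow for dilution.
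5. Neutralize collagen to pH 7.5 so it can assemble, and mix 1:1 with the stock. Starting at 2.25 mg/mL gives about 1.1 mg/mL. Denser gels need their architecture rechecked. Add any cells to be embedded now.
6. Cast and leave for one hour at 37 °C to set. Wash twice with PBS to clear soluble PEG before adding medium or seeding.
7. Include 400 Da PEG at matched osmotic pressure as a fine-fibered control, since it barely crowds.
8. Image by confocal reflectance and apply identical ridge detection to gel and tissue for comparability. Field edges truncate long fibers, and resolution limits small widths. If fibers are oversized, increase PEG molecular weight at constant FVO.
9. Measure stiffness, because bundling can raise it about fivefold and confound cell responses.

These trends derive from one laboratory's rat-tail system, so always perform step 8. Do not extend them to low occupancy or other crowders. Matching dimensions does not guarantee matching density or alignment.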